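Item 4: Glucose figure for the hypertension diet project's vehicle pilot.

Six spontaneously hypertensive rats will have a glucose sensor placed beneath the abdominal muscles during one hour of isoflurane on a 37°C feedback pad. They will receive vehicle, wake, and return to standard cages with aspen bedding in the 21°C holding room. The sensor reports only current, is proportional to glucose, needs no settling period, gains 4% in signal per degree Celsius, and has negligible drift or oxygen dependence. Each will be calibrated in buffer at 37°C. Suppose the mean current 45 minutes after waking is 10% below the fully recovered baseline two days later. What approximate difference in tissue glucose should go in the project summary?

The sensor gives me current, and current depends on both glucose and the temperature of the surrounding tissue. Drift, oxygen and settling are excluded by the stated properties, and comparing each sensor with itself cancels differences in sensitivity. Calibration at 37°C fixes the conversion at that temperature only. To turn 10% less current into 10% less glucose, I need the abdomen to be equally warm at both readings.

The feedback pad makes that feel safe, but it stops helping when the rat leaves it. The first reading comes after 45 minutes in an unheated cage at 21°C. Being awake does not guarantee normal thermoregulation, and a rat recovering from isoflurane and abdominal surgery can lose heat despite having been warm throughout the operation. Aspen bedding insulates only modestly, and a sensor beneath the muscle will follow any fall in body temperature. The recovered baseline may also lie above the pad's setting, since awake rats commonly run at 37 to 38°C and this strain readily warms with stress.

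At 4% per degree, the size matters. If the tissue is one degree cooler than baseline, glucose is about 6% lower. At two degrees it is about 3% lower, and a little over two and a half degrees explains the entire signal. Further cooling would conceal a rise, which is physiologically credible because isoflurane and surgical stress tend to raise glucose.

Averaging six rats cannot remove a bias they all share, and vehicle treatment does not make the two occasions thermally equivalent. I expect some cooling, but I cannot infer its size from the same current I want to correct.

The summary should give no glucose percentage from these readings. I would write, "Sensor current was 10% lower during early recovery; the tissue glucose difference is undetermined." Cooling is unproven, but I think it likely enough to risk explaining much or all of that drop. Record temperature beside the sensor at both times, and correct each rat's current by 4% per degree before quoting glucose.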